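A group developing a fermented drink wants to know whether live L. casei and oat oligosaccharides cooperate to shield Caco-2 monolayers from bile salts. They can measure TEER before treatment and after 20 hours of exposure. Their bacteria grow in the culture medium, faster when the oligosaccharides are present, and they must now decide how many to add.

An inoculum N₀ grows roughly as N₀ × 2^(t/d), with doubling time d, until reaching a ceiling. Oligosaccharides shorten d, but large inocula reach that ceiling regardless. Any synergy that depends on this advantage therefore shrinks as N₀ rises.

Growth doesn't guarantee protection, so measure it. Start near 10⁵ cfu/mL, a provisional figure for this system, and test 10³–10⁸ tenfold under bile challenge. With G as the gain in final/baseline TEER over bile alone, maximize G_both − G_bacteria − G_oligosaccharides. Neither pH nor unchallenged TEER can substitute, since acidic cultures may protect and overdoses may surface only under stress.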